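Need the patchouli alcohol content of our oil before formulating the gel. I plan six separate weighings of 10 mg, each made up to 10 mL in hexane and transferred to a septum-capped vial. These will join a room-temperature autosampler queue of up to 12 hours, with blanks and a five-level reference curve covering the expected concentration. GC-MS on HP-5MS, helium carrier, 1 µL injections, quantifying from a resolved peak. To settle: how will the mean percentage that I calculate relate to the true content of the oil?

The first thing I would consider is hexane loss during the queue, because evaporation would concentrate the much less volatile patchouli alcohol and inflate your result. A 5% bias would require losing about 75 µL from a 1.5 mL fill. A properly sealed, unpierced vial should lose far less in 12 hours at room temperature, and standards waiting alongside would share some of any loss. The analyte itself is stable in hexane over that time. Pierced septa leak more, so use fresh vials for repeat injections.

The other question is whether the detector responds equally to oil and standards. Your solutions contain 1 mg/mL of oil, so a typical content of roughly 30% gives about 300 µg/mL of analyte. That is plenty for GC-MS and calls for a suitable split, but any overload would show in your bracketing curve. Other oil components can boost response by masking active sites in the inlet, though this matters mainly at trace levels and should be small for a dilute, volatile oil with a resolved peak. Spreading standards through the queue will reveal any drift.

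Your mean should therefore be a sound estimate of the true content, with no substantial bias in either direction. As a rough estimate, expect agreement within a few percent relative, such as one or two percentage points at 30%. Calculate each weight percentage as concentration in mg/mL times 10 mL, divided by the actual oil mass in mg, times 100, allowing for the reference standard's purity. You can formulate from that figure.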